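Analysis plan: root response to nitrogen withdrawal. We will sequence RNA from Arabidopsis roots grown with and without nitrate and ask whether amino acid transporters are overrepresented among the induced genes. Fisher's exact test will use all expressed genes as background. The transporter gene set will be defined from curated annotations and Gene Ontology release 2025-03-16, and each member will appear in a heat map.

The customary gene set takes everything annotated at or below GO:0015171, but in this release that includes an ion channel. An erroneous is_a link makes GO:0004970, which covers glutamate-gated channels, a kind of amino acid transport. AtGLR3.3 therefore qualifies on curated evidence, although glutamate only triggers its opening and the cargo is inorganic ions.

We will first export the descendant terms and strike out GO:0004970 with its entire subtree. We will read the other contributing definitions and drop any branch in which no amino acid crosses a membrane. Genes will then be assigned from direct annotations to the retained terms. Ready-made propagated gene sets will not be used, as they may have inherited the mistake. A gene with separate, sound evidence of transport will stay.

Members will be counted by family and domain, and surprising entries checked against their annotations.

The wrong label has little effect on classifier accuracy, but its effect on our enrichment test is unsettled. Whatever the p-value, the test and heat map will use the pruned set.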